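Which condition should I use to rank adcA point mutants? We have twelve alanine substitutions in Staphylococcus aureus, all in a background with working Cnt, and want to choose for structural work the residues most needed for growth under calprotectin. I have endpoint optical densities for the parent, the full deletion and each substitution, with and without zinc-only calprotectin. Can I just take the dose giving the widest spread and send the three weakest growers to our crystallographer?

First establish whether deleting adcA matters under wild-type calprotectin. Your ranking depends on that, and these plates cannot tell you.

The zinc-only variant lacks the site that also captures manganese and ferrous iron. Left free, those metals appear to obstruct zinc uptake by staphylopine, Cnt's broad-spectrum metallophore. Cells then need AdcA more, although the variant binds half as much zinc. Your three weakest growers might all keep pace with the parent under native protein.

I would proceed as follows.

1. Run the parent and deletion with wild-type protein, from doses that leave the parent unaffected to doses that strongly inhibit it.
2. Keep the medium fixed. Try 38% tryptic soy broth in buffer with about 2 mM calcium and 1 µM each of added zinc and manganese. Don't add excess manganese for specificity, since that could bring the problem back.
3. Subtract blanks and divide each strain's treated density by its untreated density to get R. Calculate 1 − R(mutant)/R(parent), keeping proteins and doses separate. If the deletion has a reproducible defect, rank the substitutions under those conditions.
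4. If it has none, add a cnt mutant and an adcA cnt double mutant. A double that does worse than both singles shows that the systems cover for each other.
5. With spare protein, run both single-site variants at the same concentration to match nominal zinc capacity. A defect confined to the zinc-only one implicates the freed metals.
6. To probe that explanation, titrate manganese and iron individually, holding zinc and protein constant, and look for a widening defect. Bear in mind that they might also injure zinc-starved cells by other routes.

The evidence for this effect is narrow and the interfering metal is unidentified, so check your own strain. Your existing ranking may still help the crystallographer, provided you describe it as AdcA function when other metals remain available.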